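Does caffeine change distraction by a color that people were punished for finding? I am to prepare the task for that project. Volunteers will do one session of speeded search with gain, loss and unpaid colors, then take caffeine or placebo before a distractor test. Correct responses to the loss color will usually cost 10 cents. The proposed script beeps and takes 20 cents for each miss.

With that script, finding the loss color saves money, so our caffeine comparison would concern avoidance. I will keep the beep and remove the charge. In single-session speeded color search at these stakes, people still average about two-thirds correct on that color, slipping late, and it later distracts no more than trained neutral. I therefore won't assume there is loss distraction for caffeine to reduce.

I will always present the color with the fewest correct responses and pilot the full training. If responding lasts and behavior or debriefing shows the loss was learned, we start dosing.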